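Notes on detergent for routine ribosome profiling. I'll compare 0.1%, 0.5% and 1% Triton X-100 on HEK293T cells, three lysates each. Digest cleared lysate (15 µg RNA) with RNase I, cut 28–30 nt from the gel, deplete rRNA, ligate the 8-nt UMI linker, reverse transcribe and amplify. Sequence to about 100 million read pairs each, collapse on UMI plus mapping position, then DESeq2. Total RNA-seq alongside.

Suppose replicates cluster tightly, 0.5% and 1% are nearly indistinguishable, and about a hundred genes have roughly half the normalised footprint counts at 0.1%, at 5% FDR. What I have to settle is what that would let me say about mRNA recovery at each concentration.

The first place an mRNA can go missing is the clearing spin. Cytosolic polysomes are released easily, whereas those on incompletely dissolved membranes can pellet. At 0.1%, Triton is above its critical micelle concentration but may be limiting relative to cellular lipid, so selective loss of ER-bound or mitochondrial messages is plausible.

Taking 15 µg from every lysate then removes information about overall yield, and DESeq2 normalisation likewise hides any loss shared by most genes. Anything insoluble at all three concentrations is also invisible. After digestion and the gel cut, you are counting only 28–30 nt protected fragments, so counts reflect ribosome loading and footprint recovery as well as mRNA abundance. This limits the wording of your claim, although different loading is an unlikely explanation for matched cells lysed quickly in the cold.

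PCR could overamplify a few fragments, but those copies share a UMI and position and will collapse together. An 8-nt UMI offers 65,536 labels per position, so saturation should affect only exceptional peaks. Residual artefacts would have to double the counts of the same hundred genes in six lysates while sparing the other three, which is not credible with tight replicates.

You could say that 0.1% yields about half the relative footprint recovery for this subset, most likely through incomplete extraction, and that going from 0.5% to 1% brings no detectable further change. That makes 0.5% a sensible routine choice, without establishing complete or equal absolute mRNA recovery. If your RNA-seq comes from the same cleared lysates, a matching twofold drop would support loss of the mRNAs themselves. If it comes from whole cells, it should be unchanged and only confirms equal starting abundance. To state a percentage recovered, you would need to measure supernatant and pellet with a spike-in added per cell equivalent.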